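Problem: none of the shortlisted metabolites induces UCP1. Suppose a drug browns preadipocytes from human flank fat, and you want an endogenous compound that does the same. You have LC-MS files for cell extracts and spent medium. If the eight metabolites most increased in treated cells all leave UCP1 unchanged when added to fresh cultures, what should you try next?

Most people would raise the doses or buy the next eight increases. Neither recovers a compound excluded by the original filter. In cultured human preadipocytes, a metabolite can drop inside treated cells, climb in the medium, and still reproduce browning when added. Its medium peak can be too weak to reach the processed table.

Rebuild the shortlist around specificity. Find a related drug, preferably sharing the known target, and confirm that it does not brown. Profile cells and medium at baseline and after 24 hours with vehicle or either drug, starting with six biological replicates. Control the false discovery rate and discard medium ingredients and changes due to medium alone.

Now retain both decreases and increases caused by the browning drug but not by its relative (Tukey test, p < 0.05). Look up each in the raw medium files, below the usual intensity cutoff too.

Spend the next plates on titrations of these drug-specific compounds, scoring UCP1 against vehicle and the browning drug, with viability measured alongside.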